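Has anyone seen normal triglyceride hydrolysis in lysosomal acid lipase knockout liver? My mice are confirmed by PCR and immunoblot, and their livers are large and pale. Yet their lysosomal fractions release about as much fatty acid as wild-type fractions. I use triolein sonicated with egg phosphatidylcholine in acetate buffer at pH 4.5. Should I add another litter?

Change your emulsion, because extra mice will not help. Lysosomal acid lipase needs negatively charged phospholipids for full activity. Other liver acid lipases do not, so phosphatidylcholine alone can hide the knockout and is best saved for studying them.

Try 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally adding 17 µM bis(monoacylglycero)phosphate. The gap should widen. Its size is not well established across models, so run both emulsions on your existing fractions, with and without 20 µM Lalistat 2. The activity this inhibitor removes estimates your enzyme's contribution.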